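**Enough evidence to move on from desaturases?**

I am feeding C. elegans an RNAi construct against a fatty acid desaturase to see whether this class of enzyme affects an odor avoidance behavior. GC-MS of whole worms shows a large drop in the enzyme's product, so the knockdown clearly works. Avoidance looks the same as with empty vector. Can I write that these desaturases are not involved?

**Best answer:** People usually treat product depletion as proof that the family was tested, but it only shows that your copy supplies the bulk pool. A paralog making very little could control avoidance.

Search the genome by protein similarity, disable each copy, and score lipid and behavior separately. Use mutants where possible, since neurons resist feeding RNAi. Keep those with normal lipid profiles, and confirm defects by rescue. If none differs, combine them before concluding. Reports of this pattern are mixed, so check whether it applies to your worms.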